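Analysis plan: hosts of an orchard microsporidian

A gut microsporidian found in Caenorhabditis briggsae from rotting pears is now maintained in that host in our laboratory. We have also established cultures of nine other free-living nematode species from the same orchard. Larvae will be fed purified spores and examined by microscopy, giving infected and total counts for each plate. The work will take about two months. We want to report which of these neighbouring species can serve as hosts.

The primary rule is that a negative enters the analysis only if the spores were plated on the day of purification and never frozen. A single batch at −80°C would be convenient for two months of work, but storage can abolish infection of a marginal host. C. briggsae could remain infected throughout, because weakened spores may still succeed in a permissive species.

**Scheduling.** We will keep the parasite in live culture and run three rounds, each from a new preparation, with larvae timed for purification day. Any group of species that must be delayed will receive its own preparation and controls.

**Exposure.** Spores will be purified, filtered to remove worms and eggs, counted, and plated, with only a brief wait on ice. No safe storage period is known. Each preparation will be divided equally among all species, using at least two strains apiece, at both a standard and a higher dose. C. briggsae and spore-free plates will accompany every round.

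**Scoring.** Animals kept at 23°C will be inspected for meronts and spores at about 72 hours, and negatives again at 120 hours. Every count will carry the age and storage history of its spores.

**Interpretation.** If frozen material is ever used, its positives will stand and its negatives will be repeated fresh. A species infected only by fresh spores will be called weakly susceptible. Zero infections among n animals will be reported as no infection detected under the stated conditions, with an approximate 95% upper bound of 3/n for that inoculum.

**Limitations.** Support for storage loss is sparse, and its speed, its cause, and whether extra spores compensate are unknown. To assess frozen stock for future surveys, we will assay one preparation before and after the planned storage, matching doses and strains. The least susceptible confirmed host will be included and retained as the sensitivity control.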